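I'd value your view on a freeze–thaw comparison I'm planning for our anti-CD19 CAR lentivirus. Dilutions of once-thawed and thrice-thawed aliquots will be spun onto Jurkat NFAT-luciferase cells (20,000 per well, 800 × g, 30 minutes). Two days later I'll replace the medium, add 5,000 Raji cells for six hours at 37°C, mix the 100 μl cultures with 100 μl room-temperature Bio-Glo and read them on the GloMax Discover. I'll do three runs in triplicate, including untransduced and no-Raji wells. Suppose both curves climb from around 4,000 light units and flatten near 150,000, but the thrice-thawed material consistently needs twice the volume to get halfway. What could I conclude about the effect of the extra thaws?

The first question is whether the shared plateau belongs to the cells or to the detection system. A reading of 150,000 units is only about 40 times baseline and lies orders of magnitude below the upper range of this luminometer. Bio-Glo supplies substrate in large excess for the luciferase made by some tens of thousands of reporter cells, so depletion during a prompt reading is also implausible. Mixing warm culture with room-temperature reagent gives roughly 30°C initially, which affects brightness, but similarly for both curves.

A biological ceiling is more likely. Over two days, 20,000 Jurkat cells become roughly 60,000 to 80,000, outnumbering the 5,000 Raji cells by more than ten to one. Target contacts may therefore become limiting before every Jurkat cell carries the CAR, so half-maximal light need not mean 50% transduction. However, both preparations face the same limit. Equal functional doses should give equal signals, and a saturating response preserves the horizontal distance between the curves. Freeze–thaw damage that mainly changed signalling or caused toxicity would tend to alter the shape or plateau as well.

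The consistent twofold shift therefore supports the conclusion that the two extra thaws cost about half the functional CAR-delivery activity per unit volume, relative to once-thawed material. That corresponds to about 30% per extra cycle if the losses are equal, which was not tested directly. The common plateau shows that additional volume compensates in this assay, and single-use aliquots would avoid the loss.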